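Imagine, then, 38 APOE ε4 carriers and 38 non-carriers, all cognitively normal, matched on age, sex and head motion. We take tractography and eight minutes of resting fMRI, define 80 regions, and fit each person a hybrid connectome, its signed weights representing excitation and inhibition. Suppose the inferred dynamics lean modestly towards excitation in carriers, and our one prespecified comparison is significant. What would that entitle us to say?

A hybrid connectome uses tractography to constrain the couplings between regions, then adjusts their signs and strengths to reproduce each person's BOLD correlations. Excitation and inhibition here mean positive and negative couplings, which pull regions towards the same or opposite states.

We might wonder whether the model simply fits one group worse. To create our result, that misfit would have to track genotype and push the weights consistently in one direction. But the usual sources of unequal fit are motion, age and overt disease, and our groups are matched on the first two and all cognitively normal. Both get the same scan length, regions and fitting procedure. Eight minutes leaves individual estimates noisy, but that noise is shared and mainly makes a difference harder to detect.

With one prespecified comparison, we can take the test at face value. We are entitled to say that cognitively normal ε4 carriers show a modest shift towards excitation in model-inferred network dynamics relative to matched non-carriers, and to report its size and confidence interval.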